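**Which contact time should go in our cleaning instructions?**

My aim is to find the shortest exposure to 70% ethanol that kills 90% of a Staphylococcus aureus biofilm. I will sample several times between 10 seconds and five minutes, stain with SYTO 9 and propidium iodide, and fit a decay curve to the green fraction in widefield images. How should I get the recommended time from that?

Plate matched samples at every time point before fitting anything. After ethanol, many staphylococci can appear as green rings with empty centres. They are probably damaged, and mistaking them for survivors in widefield images would make killing look too slow.

Experience differs among labs, so check yours with high-resolution images, including untreated and ethanol-killed controls. List rings separately, moving them into the damaged group if they climb as colonies dwindle. Fit the curve to colony counts, and recommend the shortest time that reliably leaves no more than 10% of the untreated count.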